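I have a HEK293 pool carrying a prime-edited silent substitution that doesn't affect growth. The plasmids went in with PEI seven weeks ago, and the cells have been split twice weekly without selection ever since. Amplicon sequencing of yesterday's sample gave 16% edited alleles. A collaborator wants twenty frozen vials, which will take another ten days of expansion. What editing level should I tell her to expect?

Most people would simply quote the latest measurement, and here that is correct. Tell her to expect about 16% edited alleles.

Carrying a number forward is risky when it was taken around three days after PEI transfection. At that stage the edited share tends to shrink, probably because the cells that received the most plasmid are also the most stressed. Your sample was collected seven weeks after delivery. Any such loss is already included in the result, so a further discount would count it twice.

Expand the pool in its normal medium, carrying plenty of cells through each split so that chance does not shift its composition. Multiply the cells per vial by twenty, add your usual handling margin, and freeze while the culture is growing well. Keep a pellet from that harvest, sequence it with the same amplicon assay, and put the result on the shipping sheet.

Label the value as an allele frequency. HEK293 cells can carry several copies of a locus, so the percentage of cells with at least one edited copy may be higher.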